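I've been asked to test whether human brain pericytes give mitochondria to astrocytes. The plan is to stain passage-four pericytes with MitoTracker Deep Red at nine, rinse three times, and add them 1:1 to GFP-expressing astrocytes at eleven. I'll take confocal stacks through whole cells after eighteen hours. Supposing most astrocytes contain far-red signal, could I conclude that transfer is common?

A pericyte lying over an astrocyte could look like uptake, but full stacks will show whether signal is inside the green cell.

What bothers me more is that I'd be seeing a marker and claiming the thing it marks. Any marker that can move or persist independently makes its source seem more widespread than it is. Citrus shoots grafted onto infected roots can have bacterial DNA in their stems yet transmit no disease, probably because bacteria keep arriving from below and PCR counts the dead ones too.

My continuing supply would be the pericytes. Rinsing clears the dye outside them, but two hours after staining they will still be releasing it, and the astrocytes' own mitochondria will take it up. Widespread signal could therefore appear with rare transfer or none, and I couldn't draw the conclusion.

The donors need about a day in dye-free medium first. I'll stain the day before, at 100 nM for 20 minutes at 37°C, rinse with PBS, wash five times with medium, and leave them attached for 24 hours. At harvest I'll rinse again and wash the pellet twice. Some donors will sit above astrocytes in a 0.4 µm insert for the same eighteen hours. I'll interpret the co-culture only if those astrocytes look like ones given unstained donors, and then I'll count discrete labelled mitochondria.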